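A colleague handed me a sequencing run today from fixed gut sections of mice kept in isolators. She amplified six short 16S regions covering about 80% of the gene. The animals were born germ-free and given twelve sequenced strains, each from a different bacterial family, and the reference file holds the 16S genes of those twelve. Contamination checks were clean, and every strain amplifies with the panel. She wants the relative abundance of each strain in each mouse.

Twelve strains from twelve families make up both the community and the reference, and that settles how I can report this. I would worry about exact identification if I were searching something like unclustered Greengenes. There, near-identical entries often differ only at unread positions, so even six amplicons leave more than half of them tied with something else.

Here those close neighbours do not exist. Members of different families differ at many positions across the variable regions, and no other organisms are candidates. Slightly different gene copies within a strain all count towards that same strain. I have no reason to discount the number of identifiable strains or to run a database-wide uniqueness survey.

So I will proceed normally. I will sort reads into regions by primer, trim and quality-filter them, and fit a single abundance vector per mouse across all regions by maximum likelihood. I will account for each genome's 16S copy number and glance at the unmatched reads as routine quality control. She will get a table with twelve named strains.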